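Fluorine-18 labelling is meant to attach a radioactive atom and change nothing else. Yet I read that heated amino acid esters can also lose their handedness, probably through base accompanying the fluoride.

Similarly, iron added to support an oxygenase can replace its peroxide product with an isomer, probably by breaking the oxygen–oxygen bond. In both cases, the procedure makes a molecule that nobody ordered.

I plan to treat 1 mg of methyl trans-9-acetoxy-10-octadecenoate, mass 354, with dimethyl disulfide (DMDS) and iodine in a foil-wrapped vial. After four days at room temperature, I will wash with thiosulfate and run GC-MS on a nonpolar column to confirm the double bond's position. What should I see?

I too am counting on one transformation where a second group could respond, which tends to deplete the intended product and multiply its relatives. My counterpart to the base or iron is DMDS with iodine, and my vulnerable group is the acetate beside the double bond. Searching only for the adduct at 448, I would think the reaction had failed.

Allylic acetates are known mainly to exchange acetate for SMe and keep a double bond. I should expect roughly 60% as two isomeric thioethers at 342, and only a quarter as tris(methylthio) compounds at 436. The free alcohol would give mainly the normal adduct, but acid hydrolysis would turn that mostly into thioethers too.

I will look for m/z 185 and 243, which locate only the C9–C11 unit, and hydrogenate a separate portion to establish which end carries oxygen.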